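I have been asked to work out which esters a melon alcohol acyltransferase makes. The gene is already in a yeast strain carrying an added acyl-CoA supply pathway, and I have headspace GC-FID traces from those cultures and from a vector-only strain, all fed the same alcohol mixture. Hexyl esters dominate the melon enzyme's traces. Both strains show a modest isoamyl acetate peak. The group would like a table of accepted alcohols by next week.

The natural first move is to deduct the vector trace and strike out whatever reaches zero. That would remove isoamyl alcohol. But I would be assuming that yeast makes just as much of its own ester with the melon enzyme running. They share precursors, so the host's output could fall while the new enzyme fills the gap.

I don't know that this happens here, so I need a matched culture with a comparably active transferase that doesn't use isoamyl alcohol. If isoamyl acetate falls there, deduction is unsafe. I can't use that culture as a substitute blank, because my enzyme might suppress less.

My table will show uncorrected concentrations, both controls and detection limits. For attribution I'll give max(0, M − B) to M, where M is the melon mean and B the vector mean. That leaves out sampling error and assumes host output hasn't risen.

A significant excess earns "supported," while a tie earns "unresolved" and an in vitro assay with that alcohol alone. I'll also try another supply pathway before ranking alcohols, since the profile depends on what accompanies the enzyme.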